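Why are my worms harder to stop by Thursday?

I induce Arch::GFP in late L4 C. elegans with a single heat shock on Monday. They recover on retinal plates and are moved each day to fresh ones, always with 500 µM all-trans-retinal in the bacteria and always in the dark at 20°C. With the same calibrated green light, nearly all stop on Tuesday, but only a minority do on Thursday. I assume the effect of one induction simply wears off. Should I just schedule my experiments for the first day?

Yes, that is the sensible reading and the right fix. A heat shock gives a temporary burst of expression, and the response normally fades substantially by about three days.

There is a different reason for poor responses that applies when worms leave retinal at, or shortly after, induction. Their free retinal appears to run low within about 6 hours, while Arch needs about 12 hours to become fully active, so they never develop appreciable paralysis. Those animals can be rescued with about 3 hours of retinal feeding once the protein has accumulated.

Yours have had fresh retinal every day, including the whole period when Arch was being made. There was no gap in supply, and an extra feed would only repeat what you already do. Their strong Tuesday response also shows that the protein loaded.

Keep your plates and light settings, and test 12–24 hours after heat shock. For a Thursday experiment, induce a new batch of late L4 larvae on Wednesday. Match the time since induction across any groups you compare.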